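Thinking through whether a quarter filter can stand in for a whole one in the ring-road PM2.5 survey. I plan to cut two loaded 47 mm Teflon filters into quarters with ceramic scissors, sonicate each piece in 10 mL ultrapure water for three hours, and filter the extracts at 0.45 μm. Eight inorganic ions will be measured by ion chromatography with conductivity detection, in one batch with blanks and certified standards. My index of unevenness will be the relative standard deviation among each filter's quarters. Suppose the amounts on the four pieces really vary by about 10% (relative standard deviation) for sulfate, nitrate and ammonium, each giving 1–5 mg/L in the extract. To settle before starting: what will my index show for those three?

The index combines real variation with whatever scatter the handling adds. Because independent errors add in quadrature, the procedure would need to contribute about 7% to lift 10% even to 12%.

Teflon repels water, so a floating or folded quarter could extract unevenly. However, these salts are very soluble, and three hours of sonication should recover them well provided the deposit stays in contact with the water. The bath also warms the samples, which could drive ammonium nitrate off an exposed surface, but dissolved ions in capped tubes are largely retained. Any proportional loss shared by all four pieces cancels in a relative standard deviation.

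The scissors, tubes and 0.45 μm membranes could add or remove ions. Each extract holds 10–50 μg of each, so contamination would need to vary by roughly 1–3 μg between pieces to matter. That is well above what clean ceramic and rinsed plastics should contribute, and the blanks would reveal it. Chromatographic precision at these concentrations is roughly 1–3%.

The index should therefore show about 10% for sulfate, nitrate and ammonium, since 3% analytical scatter raises it only to 10.4%. If 10% describes the underlying variation, a single set of four quarters could easily return roughly 5–15%. A quarter would thus represent its whole filter to about 10%, at one standard deviation.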